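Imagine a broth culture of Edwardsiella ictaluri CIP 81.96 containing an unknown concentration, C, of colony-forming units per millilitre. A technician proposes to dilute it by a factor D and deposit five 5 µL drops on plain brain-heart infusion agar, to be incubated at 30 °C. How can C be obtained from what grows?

A drop of volume v receives, on average, Cv/D colony-forming units. If each produces a distinguishable colony, the mean count m estimates that quantity. Hence C = mD/v, or 200mD for 0.005 mL drops.

The proposed agar breaks that condition. CIP 81.96 forms patches there, so m cannot be read. Including bovine liver catalase at 100 U/mL restores separate colonies, though it does not guarantee that every living cell forms one. Therefore, add the enzyme to molten agar cooled to 45–50 °C, and take m from those plates.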